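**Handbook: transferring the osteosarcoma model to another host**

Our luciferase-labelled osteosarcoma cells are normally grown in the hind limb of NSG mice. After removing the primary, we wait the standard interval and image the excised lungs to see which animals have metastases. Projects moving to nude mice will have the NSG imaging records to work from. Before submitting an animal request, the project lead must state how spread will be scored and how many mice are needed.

1. Name lung histology as the primary endpoint. A new host may develop metastases just as often yet keep them all too small to glow, which extra mice cannot fix.
2. Pilot about ten untreated nudes, ideally beside NSG mice, resecting at equal tumor volume. Later surgery warns of smaller deposits.
3. Image and then fix every lung, since dark lungs can contain tumor.
4. Read evenly spaced H&E sections. Record incidence, focus count and size separately, because they can change independently. Confirm uncertain foci with a human tumor marker.
5. Recut negative lungs to catch missed deposits, and sample more densely if any appear.
6. Calculate mice per arm from histological control incidence a, target incidence b and their mean m: n = [1.96√(2m(1−m)) + 0.84√(a(1−a) + b(1−b))]² / (a−b)². This gives 80% power at two-sided 5% significance.
7. Check what fraction of histology-positive lungs glowed before trusting imaging again. This precaution rests on limited Ewing sarcoma evidence, and laboratories' findings are mixed, so our line may behave differently.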